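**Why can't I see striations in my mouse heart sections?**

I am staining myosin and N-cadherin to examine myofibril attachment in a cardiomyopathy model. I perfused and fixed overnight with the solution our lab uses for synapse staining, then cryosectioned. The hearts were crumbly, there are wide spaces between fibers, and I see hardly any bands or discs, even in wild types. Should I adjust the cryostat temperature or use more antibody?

**Best answer**

Read the label on that solution first. If it is 9% glyoxal with 8% acetic acid, it probably explains everything. That mixture suits brain, but it makes heart brittle, shrinks myofibers and wipes out sarcomere staining. Cutting warmer or adding antibody is unlikely to rescue those blocks, and you should not score the spaces as disease.

Start over with 3% glyoxal and nothing else in the PBS: 6 mL of 40% stock plus 74 mL buffer. Merely lowering the acid is not enough, because N-cadherin suffers badly even at 0.8%. Skip ethanol as well.

Flush the left ventricle with PBS, perfuse the fixative and soak overnight at 4°C. After washing, use 15% and then 30% sucrose, overnight each. Permeabilize sections for an hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS before blocking.

This has not been widely validated, so try wild types first, alongside short and overnight paraformaldehyde fixation. Look for closely packed fibers with eosin, and distrust myosin that traces the cell membrane.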